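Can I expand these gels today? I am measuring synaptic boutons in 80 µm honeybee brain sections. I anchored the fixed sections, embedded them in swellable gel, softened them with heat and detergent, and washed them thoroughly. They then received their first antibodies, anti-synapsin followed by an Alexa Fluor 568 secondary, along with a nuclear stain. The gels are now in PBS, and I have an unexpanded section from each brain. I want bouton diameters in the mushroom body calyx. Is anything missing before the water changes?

Best answer: Yes, go ahead and expand them.

An additional step is worth planning when sections are immunostained before gelation and then digested overnight with proteinase K. Those treatments remove part of the fluorescence, and swelling dilutes what is left. Repeating both antibody incubations after digestion can then brighten the image considerably.

Your antibodies first met the tissue after it had been gelled and softened. They have faced neither polymerization nor protease, so there is no label lost in those steps to replace. Another round would cost about four days without that reason to expect a benefit. Swelling will still dim the image, as it does in any expanded sample.

Put the gels through six 15-minute changes of water and image them. For each specimen, measure ten nuclei of one cell type in the gel and ten in its unexpanded partner. Divide the expanded mean diameter by the unexpanded mean, and divide your bouton diameters by that factor. Check that staining reaches the depth at which you measure.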